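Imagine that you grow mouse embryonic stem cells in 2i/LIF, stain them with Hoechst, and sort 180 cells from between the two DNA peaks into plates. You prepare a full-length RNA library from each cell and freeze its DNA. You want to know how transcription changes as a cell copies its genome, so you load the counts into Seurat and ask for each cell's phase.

Expect G1 to be your largest class, possibly over half. Seurat says G1 whenever both scores are negative. Zero-centered scores would give about a quarter, but these scores need not center on zero. The few S calls tend to mark early S, and G2/M calls late S. Evidence across lines is thin, so keep your cells and check their DNA. Sequence it alongside G1 controls, calculate each cell's percentage of replicated bins, and select genes whose expression follows that percentage. Order cells with those genes, because borrowed markers transfer poorly.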